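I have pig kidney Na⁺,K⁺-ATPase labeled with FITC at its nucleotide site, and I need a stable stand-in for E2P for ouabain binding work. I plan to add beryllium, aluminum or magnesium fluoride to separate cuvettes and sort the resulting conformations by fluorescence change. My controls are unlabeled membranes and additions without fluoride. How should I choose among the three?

Drop aluminum fluoride from the fluorescence series, and examine that state with radiolabeled ouabain. It can quench FITC strongly and nonspecifically, imitating a conformational change. Your controls would miss this because one lacks the dye and the other lacks the complex.

Form true E2P with 5 mM MgCl₂ and 5 mM phosphate. Calculate 100 × (plateau − baseline)/baseline for this reference, beryllium fluoride and magnesium fluoride, and favor the analog matching its sign and size. The quenching is known from the gastric pump, so check your complete mixtures on free dye and denatured labeled membranes.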